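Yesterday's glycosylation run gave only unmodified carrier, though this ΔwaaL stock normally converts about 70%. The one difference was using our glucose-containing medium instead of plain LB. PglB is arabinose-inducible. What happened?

The glucose almost certainly kept PglB switched off. It lowers cAMP, and the arabinose promoter needs cAMP-CRP as well as arabinose, so even 0.1 to 0.2% glucose can largely block induction until it is used up. A carrier on a tac or T7 promoter can still express well with IPTG, leaving you with plenty of unmodified protein.

For the next run:

1. Go back to plain LB with the same stock and your usual induction, typically 0.2% arabinose at an OD600 of 0.4 to 0.6. Glucose in the starter is fine if you pellet the cells and resuspend them in fresh LB before inoculating.
2. If you wanted more biomass, use TB or 2YT with about 0.4% glycerol, which represses far less. Check that any premixed supplements are free of glucose.
3. If you must grow in glucose, spin the cells down before induction, wash once and resuspend in warm, glucose-free medium with antibiotics and inducers. Simply adding more arabinose won't reliably overcome the repression.

To confirm it, split one starter into 10 mL cultures of LB, LB plus your glucose concentration, and yesterday's medium. Induce them identically and blot OD-matched samples for the carrier tag. A ladder only in plain LB settles it. If PglB is tagged, probe for that too, heating those samples at 37 to 50 °C because boiling aggregates it.

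If LB plus glucose works but yesterday's medium doesn't, check that medium's recipe and final pH. If plain LB also fails, make fresh L-arabinose (the D form won't induce), check the antibiotics and restreak from the freezer stock.

If your strain can metabolise arabinose, a second 0.2% dose after about four hours helps sustain an overnight induction. Keep yesterday's protein, too, as it makes a handy unglycosylated control for blots.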